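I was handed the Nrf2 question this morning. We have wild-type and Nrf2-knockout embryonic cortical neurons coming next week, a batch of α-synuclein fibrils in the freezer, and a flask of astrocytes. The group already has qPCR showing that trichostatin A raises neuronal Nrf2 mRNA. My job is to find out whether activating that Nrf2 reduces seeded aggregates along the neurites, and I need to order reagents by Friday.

Most people would reach for tBHQ, but I could get target induction and no drop in aggregates, possibly because tBHQ's own oxidative stress works against Nrf2. I'll order CDDO-TFEA too and run 8-hour dose series of both. Astrocyte Srxn1 will tell me which doses activate Nrf2 equally. Between those, I want whichever leaves the stress gene Jun quiet in astrocyte-free neurons and keeps them alive at 24–48 hours. I expect that to be 250 nM CDDO-TFEA. If so, I'll give it for 24 hours after trichostatin A and look for roughly halved staining, in wild-type cells only.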